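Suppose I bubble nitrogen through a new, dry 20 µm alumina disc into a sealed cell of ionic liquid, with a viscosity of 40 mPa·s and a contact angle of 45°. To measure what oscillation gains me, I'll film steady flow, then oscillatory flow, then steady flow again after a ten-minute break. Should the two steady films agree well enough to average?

They have identical settings but different histories, since only one comes after the treatment. Where equipment retains something of what was done to it, restoring the settings doesn't restore the control.

Your disc is such a case. Expect bubbles about 25–45% smaller in the second steady film, probably because the reverse strokes leave liquid lining the pores. Its histogram will tend to resemble a mixture of the other two. Ten minutes won't help much, as the effect survives for half an hour and possibly until drying. Averaging would lower your baseline and hide part of the gain.

Take all your baseline footage before the disc is ever pulsed, and tune with the cell isolated. Calling the number-mean diameters before, during and after oscillation S, O and P, report 1 − O/S as the gain. Report 1 − P/S separately as carryover, with the time since switching.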